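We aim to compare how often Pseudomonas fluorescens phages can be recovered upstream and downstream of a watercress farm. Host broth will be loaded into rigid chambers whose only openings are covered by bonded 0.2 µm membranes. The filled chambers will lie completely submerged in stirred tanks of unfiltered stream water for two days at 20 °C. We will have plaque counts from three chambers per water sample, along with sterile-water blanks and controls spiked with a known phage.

The standard analysis treats a plaque-free enrichment as a non-detection, which can mislead if the culture lost liquid during incubation. That happens in loosely lidded filter plates perched on a sample, where wells can evaporate or drain towards the lower reservoir. Such plates need adhesive PCR film over every well.

Our chambers are wholly under water. They have no surface exposed to air and no liquid standing above the tank level, so neither route of loss applies. We will use them unmodified and keep the standard analysis.

A run will be accepted if its blanks give no plaques and its spiked chambers reach titres well above those of their tanks. A water sample will count as positive if any of its chambers yields plaques that reappear on replating. For each reach, we will divide positive samples by samples tested and give a binomial confidence interval. Chambers sharing a sample will not be counted as independent observations. Negative samples will be reported as having no phage detected on this strain under these conditions.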